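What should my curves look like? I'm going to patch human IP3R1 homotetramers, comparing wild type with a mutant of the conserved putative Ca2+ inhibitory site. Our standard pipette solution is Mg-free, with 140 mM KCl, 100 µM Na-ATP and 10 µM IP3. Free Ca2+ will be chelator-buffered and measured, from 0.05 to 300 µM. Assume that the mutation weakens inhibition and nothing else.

A generous dose of activator is a reason to pause, since saturating one input can disguise a fault in the response to another. For this receptor, though, the known disguise requires saturating free ATP: at 5 mM without Mg2+, such mutants shut down like wild type. Your 100 µM is below the EC50 of about 150 µM, and at that level the difference remains visible even with 10 µM IP3.

Expect two bell-shaped curves that rise together and separate above roughly 10 µM Ca2+, with the mutant keeping the higher open probability. Use your standard solution as it is, put most replicates where wild type declines, and fit the rising and falling limbs separately.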